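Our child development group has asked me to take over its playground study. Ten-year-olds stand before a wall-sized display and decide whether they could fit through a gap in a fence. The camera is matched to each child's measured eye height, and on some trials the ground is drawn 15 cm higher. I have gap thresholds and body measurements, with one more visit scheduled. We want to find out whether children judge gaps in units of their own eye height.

What catches my attention is that the ground moves, yet nobody has asked the children where their eye level seems to be. Matching the camera only fixes the geometry. Adults can perceive eye level well away from the vanishing point and shift it upward with raised ground. If children do likewise, subtracting 15 cm could make them look insensitive to eye height when they aren't.

At the next visit I'll recreate their stance and view, fix the gap width, and ask them to slide a line until it looks level with their eyes. I'll take six settings per scene, in shuffled order, alternating top and bottom starts, plus some on a blank screen.

For each child and scene, I'll compute H = hD/d. Here h is the mean on-screen height above that scene's fence base, D is simulated fence distance, and d is screen distance.

My table will give threshold over H next to threshold over geometric height. The evidence is slim even for adults, so I'll test both for constancy within children.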